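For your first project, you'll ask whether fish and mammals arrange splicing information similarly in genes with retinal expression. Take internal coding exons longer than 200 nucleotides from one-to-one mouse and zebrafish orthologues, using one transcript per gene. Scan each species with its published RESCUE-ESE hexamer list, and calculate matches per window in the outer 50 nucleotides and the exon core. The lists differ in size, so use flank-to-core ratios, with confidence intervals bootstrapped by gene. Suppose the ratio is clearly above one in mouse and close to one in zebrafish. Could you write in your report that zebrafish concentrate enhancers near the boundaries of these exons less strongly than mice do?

Let's start with what the design handles. One-to-one orthologues give us comparable genes, one transcript per gene avoids counting exons repeatedly, and bootstrapping by gene respects the dependence among exons. Exons longer than 200 nucleotides leave a core of more than 100, and counting per window corrects for its length. We would want an interval on the difference between species, but a clear separation would make that a minor issue.

Now we come to the lists. Taking a ratio cancels a uniform change in match rate, so it deals with one list simply being longer. It does not cancel differences in which hexamers the lists contain. RESCUE-ESE selects candidates statistically, by their enrichment in exons over introns and in exons with weak over strong splice sites. Each list therefore reflects its source genome's composition and the power of that selection, and is only a partial sample of the real enhancers.

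That matters because motifs need not share a positional profile. Base composition and codon use change towards exon ends, so a list rich in purine-heavy hexamers may show a boundary gradient that a differently composed list dilutes or misses. Suppose both species arranged their enhancers identically, but the mouse list captured more of the boundary-biased kinds. We would get a ratio above one in mouse and near one in zebrafish, with tight intervals, because resampling genes never varies the lists. We have changed the measuring instrument together with the species, and cannot tell which produced the difference.

So we shouldn't write that sentence yet, as there is a real risk that it describes the lists. We should scan both species with each list and with their shared hexamers, which needs no new data. If zebrafish stays flatter under the same motifs, we can report weaker boundary enrichment of predicted enhancers in these exons. If the pattern follows the list, the species claim is unsupported.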